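Weak binding to refrigerated respiratory syncytial virus might suggest a poor antibody. Yet the antibody may simply need a shape that has vanished, because the viral fusion protein refolds irreversibly within days. Whenever molecules can change during storage, an assay partly measures their age.

Consider a case from enzymology.

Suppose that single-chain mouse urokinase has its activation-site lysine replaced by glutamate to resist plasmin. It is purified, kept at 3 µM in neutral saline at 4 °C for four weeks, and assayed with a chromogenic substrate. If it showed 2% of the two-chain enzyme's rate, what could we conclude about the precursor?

Like the virus, this protein waits unprotected, so a later form could accumulate. Here that form would be active enzyme, and a trace could supply the whole signal. The 2% is therefore only an upper limit on intrinsic activity.

The corresponding human mutant, K158E, is still cut after residue 158 in the refrigerator, apparently by urokinase itself. For the mouse protein this is a suspicion, to be settled by comparing fresh and stored aliquots. Meanwhile, store new protein with 10 mM benzamidine, a reversible inhibitor. Remove it by size exclusion just before each session and assay at once. If the protection works, rates should stay at the fresh value.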